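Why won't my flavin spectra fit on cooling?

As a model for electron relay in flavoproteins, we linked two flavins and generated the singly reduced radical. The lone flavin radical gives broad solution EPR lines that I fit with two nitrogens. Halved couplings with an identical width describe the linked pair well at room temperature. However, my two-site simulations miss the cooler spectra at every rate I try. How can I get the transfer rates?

Your width probably hides proton couplings, which hopping also averages. At room temperature that narrowing may cancel exchange broadening, so the good fit proves neither negligible protons nor fast exchange.

Fit a flavin carrying the linker, then compare its frozen-solution ¹H ENDOR with the pair's. If they agree, transfer the couplings. Validate DFT values against the ENDOR, if necessary refitting the core spin fraction with distributed point dipoles plus rescaled contact terms.

Now include the largest isotropic proton couplings with the nitrogens, coupling each only while its flavin holds the electron. Use this model at negligible exchange to refit the lone flavin's residual width at every temperature, or you will count protons twice. Keep those widths fixed and fit only k, taking uncertainties from a 5% rise in root-mean-square deviation.

Compare near-infrared bands to exclude coherent delocalization, and drop temperatures where a similarly sized delocalized dimer shows tumbling broadening. This approach rests on one porphyrin dimer and the cancellation is inferred, so check how much including protons changes your rates.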